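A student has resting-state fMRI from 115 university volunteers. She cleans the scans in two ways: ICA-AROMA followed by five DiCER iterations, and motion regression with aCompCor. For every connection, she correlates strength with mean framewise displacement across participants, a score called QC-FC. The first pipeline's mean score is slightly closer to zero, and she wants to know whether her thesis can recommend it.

**Can she recommend it yet?**

No. ICA starts randomly, its variation survives averaging over a cohort, and DiCER amplifies it. Identical scans can yield signed means about 0.1 apart.

**What should she do?**

She should rerun everything from ICA onward about ten times with different seeds, re-estimating all downstream regressors. She then computes QC-FC separately for each repetition and reports the mean and range.

**How does she read the result?**

If aCompCor falls inside that range, the ranking depends on the run. Evidence on the spread is limited, so her own range decides.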